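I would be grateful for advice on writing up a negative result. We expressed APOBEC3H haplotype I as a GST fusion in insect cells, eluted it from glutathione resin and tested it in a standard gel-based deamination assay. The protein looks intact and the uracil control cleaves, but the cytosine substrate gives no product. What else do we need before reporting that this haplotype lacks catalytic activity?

You need to test protein that has never left the resin. Elution can strip this fusion of all detectable activity, and your uracil control shows only that the detection steps work.

Capture a new batch and assay it straight away, because even bound enzyme declines in the fridge. Wash with cold PBS containing 250 mM NaCl, first with 1% Triton X-100 and then without. Resuspend to a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Start with 18 µL of slurry and 2 µL of 1 µM fluorescent substrate, mixing for two hours at 37°C. Take the supernatant through uracil DNA glycosylase, alkali and a denaturing gel.

Product that is absent with E56A mutant beads and without glycosylase establishes activity. Repeat your uracil control with beads present.

The evidence for this loss is limited and its mechanism is unknown, so run an equal amount of eluted protein from that batch alongside. A signal from beads alone would trace your negative result to elution.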